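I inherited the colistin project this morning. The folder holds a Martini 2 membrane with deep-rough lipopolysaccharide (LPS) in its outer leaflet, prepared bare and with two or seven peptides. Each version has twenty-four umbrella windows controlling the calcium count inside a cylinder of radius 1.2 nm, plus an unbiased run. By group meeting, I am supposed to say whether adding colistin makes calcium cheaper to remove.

A quick overlay could have me announcing that colistin holds calcium tighter when I am really seeing the patch freeze. Stripping calcium can arrest sugars, ions and water in this model, and my seven-peptide system should need the least stripping. Matching counts would then mean different states. Stable curves won't reassure me, because arrested windows barely drift.

So I need pictures first. I'll make time-averaged top views of calcium, core and headgroup water for all seventy-two windows, keeping the averaging length fixed. Water ought to blur, so dots there matter most. From the same frames I'll get lipid A phosphate root mean square fluctuations and plot their average against calcium density, with the bare unbiased run as my yardstick. Where motion drops and dots emerge, I'll mark the onset, then check whether it appears early or late.

I can compare wells only where nothing has frozen. If that leaves nothing, or stiffness follows arrest, my answer is that I can't separate them. Real polymyxins order LPS too, so I won't declare an artifact. I'll request atomistic checks with and without peptide.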